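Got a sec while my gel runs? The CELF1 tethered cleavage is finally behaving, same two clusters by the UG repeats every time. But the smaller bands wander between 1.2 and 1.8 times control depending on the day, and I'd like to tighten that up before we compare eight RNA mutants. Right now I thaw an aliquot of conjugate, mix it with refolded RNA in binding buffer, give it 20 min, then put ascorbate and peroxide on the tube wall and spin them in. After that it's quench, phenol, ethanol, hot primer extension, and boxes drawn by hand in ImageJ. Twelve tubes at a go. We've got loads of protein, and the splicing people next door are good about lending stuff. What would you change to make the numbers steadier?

I'd change how you start the reactions first. Drops on the wall can merge early, and spinning mixes poorly, so twelve tubes get different radical doses. Borrow a multichannel and use strips in a temperature block. Add ascorbate, then peroxide, mixing each identically, and quench with the multichannel at your usual time. Make both solutions fresh that day.

Next, retire the hand-drawn boxes, since small baseline differences matter a lot for weak bands. Use unsaturated phosphorimager scans and fit lane profiles in SAFA or a similar program. Normalise to several background stops away from the cleavage sites, which corrects for recovery, extension and loading, then compare with an unlabelled CELF1 control given the same reagents. Try this on your old scans today, as it may remove much of the scatter.

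To locate what's left, run three separate reactions beside a pooled reaction split three ways after quenching. If the splits agree, the noise is in binding or cleavage. If they don't, it's downstream, so add 20 µg glycogen to precipitations and use an extension master mix. If only different days disagree, suspect the aliquots or refolding.

If the bands stay marginal, borrow nuclear splicing extract from next door. It can improve signal over background, probably by covering nonspecific sites, though weak cuts may still wander. Try 9% with 1 mM ATP, 20 mM creatine phosphate, 0.1 µM RNA and about 1 µM conjugate. Include extract in the control too, and keep it only if ratios reproducibly improve.

For the mutants, make one big conjugate batch in single-use aliquots and run three independent days, with wild type in every set and a matched control for each RNA. Let the two strong clusters carry the comparison, since a 1.2-fold band may remain too close to background to call.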